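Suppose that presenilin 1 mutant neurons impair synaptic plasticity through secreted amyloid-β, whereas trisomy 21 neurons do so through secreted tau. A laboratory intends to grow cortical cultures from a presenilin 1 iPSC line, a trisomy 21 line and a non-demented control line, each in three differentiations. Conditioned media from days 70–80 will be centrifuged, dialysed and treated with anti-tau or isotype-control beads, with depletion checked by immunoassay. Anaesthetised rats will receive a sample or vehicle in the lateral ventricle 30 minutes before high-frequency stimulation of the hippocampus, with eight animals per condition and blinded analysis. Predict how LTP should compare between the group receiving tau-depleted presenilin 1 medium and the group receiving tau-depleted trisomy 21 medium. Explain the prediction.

Immunodepletion should rescue LTP only when the captured protein is responsible for the impairment. Under the stated supposition, anti-tau beads remove the active agent from trisomy 21 medium but leave it in presenilin 1 medium.

The method does rely on the antibody recognising the form of tau present. Tau from cell or brain extracts includes abundant full-length protein, whereas tau secreted by cultured neurons is largely truncated and often lacks the C-terminus. A C-terminal antibody could therefore miss most of it. The usual mid-region antibodies capture the predominant secreted fragments, however, and an immunoassay that detects those fragments would expose poor depletion. This guides reagent choice without changing the prediction.

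Amyloid-β must also survive processing, since it is small and adsorbs to surfaces. Most of its activity would have to be lost to produce a false rescue. A low-cutoff dialysis membrane retains the active oligomers, and the isotype-treated sample would reveal any serious handling loss. Specific removal with tau is unlikely, because little amyloid-β should be tau-bound in dilute medium.

Finally, trisomy 21 neurons carry an extra APP copy and release more amyloid-β, which might sustain a block after tau removal. That would require an independently inhibitory dose, contrary to the supposition that this medium acts through tau.

LTP should therefore be clearly greater with tau-depleted trisomy 21 medium than with tau-depleted presenilin 1 medium. The trisomy 21 group should approach the vehicle and control-medium groups, as a rough illustration 130–150% of baseline. The presenilin 1 group should remain impaired, at roughly 100–115%, because its amyloid-β is still present. Both isotype-treated disease media should inhibit LTP, showing that rescue is specific to removing tau from the trisomy 21 medium.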